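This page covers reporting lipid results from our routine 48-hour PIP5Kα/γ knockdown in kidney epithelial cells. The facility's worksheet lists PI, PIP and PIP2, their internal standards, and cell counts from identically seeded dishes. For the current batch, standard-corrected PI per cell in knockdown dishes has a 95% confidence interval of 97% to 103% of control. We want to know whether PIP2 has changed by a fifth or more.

1. Divide PIP2 by PI as usual, after correcting each to its standard. This ratio misleads when prolonged knockdown lowers PI and masks a PIP2 loss. Here PI is within 3% of control, far too close to conceal a change of a fifth.
2. Compare knockdown with control within each experiment, because this removes variation between days.
3. Report the fold change and its confidence interval as the change in PIP2 abundance. Dividing by protein instead would probably only add noise.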